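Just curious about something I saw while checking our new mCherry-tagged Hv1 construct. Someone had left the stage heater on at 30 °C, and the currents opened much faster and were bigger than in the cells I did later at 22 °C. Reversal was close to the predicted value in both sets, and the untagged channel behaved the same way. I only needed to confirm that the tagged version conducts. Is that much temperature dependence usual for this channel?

Yes, Hv1 is unusually temperature sensitive, and 8 °C makes an obvious difference.

- Gating has a Q10 of roughly 6 to 9, so opening should be about four to six times faster at 30 °C.
- Conductance has a Q10 of roughly 2 to 3, so expect about twice the current, or more if your pulses end before the cooler cells reach steady state.

With reversal near the predicted value and the untagged channel behaving the same way, you have shown that the tagged version conducts, and there is nothing to repeat. Just label the two sets by temperature and don't pool their amplitudes or kinetics. If you later compare constructs quantitatively, measure the bath temperature near the cell, as it can differ from the heater setting.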